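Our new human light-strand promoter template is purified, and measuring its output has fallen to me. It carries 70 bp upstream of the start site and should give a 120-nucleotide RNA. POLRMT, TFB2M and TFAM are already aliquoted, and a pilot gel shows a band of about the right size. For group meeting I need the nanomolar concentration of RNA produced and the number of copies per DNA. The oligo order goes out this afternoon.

Counting molecules is easiest with an end-labeled primer, so today's order matters most. Seeing three identical bases at the start, my instinct is to shorten the primer or end it on the different base at +4. Both instincts are wrong here. Two bases slip, or gain the +4 nucleotide prematurely and go no further. The trimer spanning +2 to +4 is that same dead-end product, and it primes poorly. Either should make my template look weak, though I can't say by how much.

So I'm ordering the +1 to +3 RNA homopolymer and labeling its 5′ phosphate. My first lanes will test for laddering with only the repeated nucleotide, clean addition with only the +4 nucleotide, and the 120-nucleotide product with all four.

For measurement, I'll mix 100 nM DNA with 1 µM each of POLRMT and TFB2M, vary TFAM around 300 nM, and saturate with primer. I'll sample at 5–15 minutes, checking linearity. The run-off band's share of lane counts, free primer included, times total primer concentration gives primed RNA concentration. Dividing by 100 nM gives copies per DNA, probably around 5–10.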